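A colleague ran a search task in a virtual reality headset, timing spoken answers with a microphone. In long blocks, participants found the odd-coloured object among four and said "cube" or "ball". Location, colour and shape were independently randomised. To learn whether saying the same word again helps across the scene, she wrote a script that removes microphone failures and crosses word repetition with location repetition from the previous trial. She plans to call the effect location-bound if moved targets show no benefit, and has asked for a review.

The script cannot support that conclusion. With speech as with keys, finding no transfer from the last trial leaves open transfer from two or more trials earlier.

She should restore the deleted rows and code eight lags before excluding anything. One mixed model should include, at every lag, word match, colour match, the location's earlier occupant (target, distractor or none) and the word-by-occupant interaction. She should test the moved-target benefit at lag one, over an older window chosen beforehand, and for a difference between them. "Location-bound" is justified only if both estimates rule out a worthwhile benefit.

She should also allow for partial spread. In place of the word terms, she can sum matches (+0.5) and mismatches (−0.5), each multiplied by λ^(lag−1), with λ between zero and one, and by a spatial weight. Constant, same-location-only and exp(−distance/σ) weights should be fitted per participant by maximum likelihood, compared by AIC, and checked against held-out blocks and observed lag curves.

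Support for late transfer is narrow, so her own estimates must show whether it occurs with spoken answers.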